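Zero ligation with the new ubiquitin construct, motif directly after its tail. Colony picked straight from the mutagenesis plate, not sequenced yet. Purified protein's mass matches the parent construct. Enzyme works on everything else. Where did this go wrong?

You almost certainly picked a colony carrying the parent plasmid. The added motif would increase the mass by hundreds of daltons, so your protein has nothing for sortase to recognise.

1. Sequence that plasmid and three or four other colonies. Check that the motif is in frame and precedes the stop codon, since a retained stop also gives the parent mass.
2. If all are parental, repeat the mutagenesis with 1 to 5 ng of template and a two-hour DpnI digest, alongside a no-polymerase control to reveal carryover.
3. Confirm the new protein's mass before ligating.

Keep at least one residue after the motif's glycine, since sortase handles it poorly at the very terminus. If the verified construct is sluggish, add a short flexible spacer.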